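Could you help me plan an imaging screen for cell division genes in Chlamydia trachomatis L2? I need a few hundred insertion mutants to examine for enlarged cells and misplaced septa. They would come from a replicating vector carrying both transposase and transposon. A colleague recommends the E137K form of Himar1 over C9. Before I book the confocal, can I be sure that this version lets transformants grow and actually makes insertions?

Yes. In C. trachomatis, E137K transformants grow through passage and generate chromosomal insertions. C9 is more active, but could leave you nothing to image: its transformants die out before induction, though that may not hold for every strain.

Place E137K behind the tet promoter and riboswitch A. Expand uninduced under backbone selection, counting inclusions alongside an empty-vector culture. At 24 hours post-infection, add 2 mM theophylline and 10 ng/ml anhydrotetracycline. Compare distinct insertions with and without induction to size your collection, then isolate clones for the confocal. Order the E137K construct.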